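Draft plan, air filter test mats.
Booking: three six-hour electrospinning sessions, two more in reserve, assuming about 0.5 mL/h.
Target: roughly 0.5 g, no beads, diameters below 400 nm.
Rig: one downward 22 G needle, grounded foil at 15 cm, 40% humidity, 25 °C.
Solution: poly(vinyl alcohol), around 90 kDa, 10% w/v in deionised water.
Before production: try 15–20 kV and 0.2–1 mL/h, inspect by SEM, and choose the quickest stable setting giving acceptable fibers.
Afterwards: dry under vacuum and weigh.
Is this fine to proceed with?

A 10% w/v solution carries 0.1 g of polymer per millilitre, so eighteen hours at 0.5 mL/h delivers 0.9 g. Reaching 0.5 g requires recovering about 56% of that, which is plausible on foil at 15 cm. The two reserve sessions raise the total delivered to 1.5 g and lower the required recovery to a third.

If the balance reads 0.5 g, retained water could be supplying some of the mass, but vacuum drying deals with that well enough for an approximate target. A mat of beads or thick fibers could weigh the same, but the settings are chosen by SEM before production. A downward needle can also drip onto the foil, although dripping would be visible during the trial and would disqualify that setting as unstable.

If the mat instead comes out light, the likeliest cause is that stable spinning needs a slower feed than assumed. At 0.3 mL/h, all five sessions still deliver 0.9 g. At 0.2 mL/h they deliver 0.6 g, which would be tight after losses and setup time, but that is the very bottom of the range, and you would know the rate before starting production. Getting no usable fibers at all is unlikely. Poly(vinyl alcohol) of this molecular weight and concentration is normally entangled enough to spin from water at diameters of a few hundred nanometres, and 40% humidity at 25 °C should let the jet dry over that distance.

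The booking covers the expected yield, the reserve covers a substantially slower run, and the trial settles fiber quality before the main time is spent. Proceed with the plan as drafted.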